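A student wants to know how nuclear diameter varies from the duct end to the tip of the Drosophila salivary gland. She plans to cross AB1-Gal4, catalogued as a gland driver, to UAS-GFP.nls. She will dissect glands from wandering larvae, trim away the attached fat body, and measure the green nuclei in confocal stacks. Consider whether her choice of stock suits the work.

Question 1: What would a hasty verdict get wrong?

It would reject AB1-Gal4 on the strength of its behaviour in ablations. With UAS-hid, this driver leaves no surviving larvae, so its catalogue description is inadequate when you need living, glandless animals.

Question 2: Which detail settles her case?

She is expressing only nuclear GFP, which is harmless. Any expression in other organs stays out of her images of dissected glands.

Question 3: What should she do?

She should keep AB1-Gal4, make the cross, and dissect and measure as she intended.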